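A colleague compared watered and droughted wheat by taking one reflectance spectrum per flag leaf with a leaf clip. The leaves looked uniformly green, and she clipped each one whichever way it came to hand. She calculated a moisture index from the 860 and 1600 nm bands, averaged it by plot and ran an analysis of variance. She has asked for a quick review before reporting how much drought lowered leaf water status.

The weak point is the unrecorded leaf face. A wheat flag leaf's lower face tends to reflect more near-infrared light and less near 1600 nm. Both changes raise (R860 − R1600)/(R860 + R1600), where R is reflectance, so the underside looks wetter. Yet the strong water bands near 1400 and 1900 nm favor the upper face. The 1600 nm gap probably comes from structure or composition, and it can rival the drought effect. Mixing faces adds noise, and an uneven mix between treatments adds bias.

She should rescan both faces of the same leaves in each treatment and plot lower-minus-upper reflectance against wavelength. She should then test each index for face, treatment and their interaction, with leaves nested in plots. A constant correction is unsafe because the gap can change with watering.

She can then report the index from one fixed face, or fit the PROSPECT leaf model for equivalent water thickness, which appears insensitive to face and might rescue her original scans. Evidence for that is limited, so the paired scans should confirm it first.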